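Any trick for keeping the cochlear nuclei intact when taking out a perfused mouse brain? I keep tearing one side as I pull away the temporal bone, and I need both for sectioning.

Cut the eighth nerve before the temporal bone moves, because it tethers the ventral cochlear nucleus and is probably what's tearing it.

- Postfix the head, skull cap off, in 4% PFA overnight at 4°C, or for 2 to 4 hours for sensitive antigens.
- Under a dissecting scope in PBS, chip forward from the foramen magnum, leaving the cerebellum on for protection.
- Free or snip each paraflocculus, which catches in its bony pocket.
- Ease the brainstem aside just enough to cut nerves VII and VIII flush with the bone using spring scissors. Do both sides before lifting.

If it still tears, leave the bones attached, decalcify in 10% EDTA, pH 7.4, for one to two weeks, and cryosection everything together.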